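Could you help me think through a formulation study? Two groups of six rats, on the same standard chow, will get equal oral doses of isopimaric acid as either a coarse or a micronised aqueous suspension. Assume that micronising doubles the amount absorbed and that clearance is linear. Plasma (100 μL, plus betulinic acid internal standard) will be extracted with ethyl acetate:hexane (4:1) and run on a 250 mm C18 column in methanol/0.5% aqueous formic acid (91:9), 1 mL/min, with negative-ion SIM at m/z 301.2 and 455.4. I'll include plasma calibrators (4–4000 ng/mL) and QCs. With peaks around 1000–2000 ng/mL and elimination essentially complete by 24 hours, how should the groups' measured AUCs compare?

With linear clearance, doubling absorption doubles the true AUC, so what matters is whether your peaks contain anything else. Eicosapentaenoic acid (EPA) has the same formula as isopimaric acid, C20H30O2, occurs in rat plasma and will extract into your solvent. Only chromatography separates them in SIM. If they co-eluted, an uncorrected 100 ng/mL would add 2,400 ng·h/mL over 24 hours, turning illustrative AUCs of 6,000 and 12,000 into a ratio of 1.7. Shared chow wouldn't cancel that.

However, a 250 mm column has a good chance of resolving a rigid tricyclic acid from a flexible fatty acid. Background on that scale would also swamp your 4 ng/mL calibrator and distort the low QCs, so it is unlikely to survive in an accepted run.

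Dietary oleanolic or ursolic acid could similarly contribute at m/z 455.4, but their poor absorption should make them negligible beside the added internal standard.

I would expect the micronised group's measured AUC to be about twice the coarse group's, probably with an earlier peak. Before dosing, inject an EPA standard and unspiked plasma from these rats. If either overlaps the analyte, adjust the separation, since free EPA varies too much with feeding for reliable subtraction.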